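A gel shift assay is meant to show how well a protein holds DNA. When a ligand increases the unbound DNA, weaker binding seems the explanation. Yet the ligand may simply keep protein and DNA from precipitating together, and that rescued DNA swells the same band.

Blots with the S9.6 antibody are meant to measure DNA:RNA hybrids, but double-stranded RNA lights up as well and has to be digested away first. In each method, material from another source is entered under the target's name.

**Worked case**

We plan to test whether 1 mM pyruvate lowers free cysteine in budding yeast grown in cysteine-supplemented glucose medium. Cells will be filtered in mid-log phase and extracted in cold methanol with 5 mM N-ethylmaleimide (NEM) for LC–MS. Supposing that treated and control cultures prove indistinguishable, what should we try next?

First ask what else could supply the signal, because a decline in one contributor vanishes if another makes up the difference. Cys–NEM is our band or spot, and the reversible cysteine–pyruvate adduct, 2MTDC, is the hidden supplier. NEM drains it by consuming free cysteine. This happens in cancer cells and is a reasonable suspicion in yeast, where it would make a real decrease look like none.

Using less NEM is no solution, since even 0.5 mM reports bound cysteine along with free. Nor is there a cleanup digest to borrow. Repeat the extraction in plain 80% methanol and look for 1DC and 3GC, which arise irreversibly from cysteine and triose phosphates in living cells. Confirm their identities against standards, and test that they track cysteine supply in yeast. If triose phosphates are unchanged, sequestration should appear as lower conjugates with higher 2MTDC.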